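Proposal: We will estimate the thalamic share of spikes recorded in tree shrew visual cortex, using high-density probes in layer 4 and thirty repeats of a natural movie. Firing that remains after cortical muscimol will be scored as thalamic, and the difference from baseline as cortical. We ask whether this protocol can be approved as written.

Review: This subtraction trusts an inhibitor to affect one contributor only. If it also depresses a linked one, its target's share swells. BAPTA-AM likewise exaggerates calcium's specific role in mitochondrial disposal by stalling cellular degradation generally. Here, any thalamic spikes lost, perhaps through reduced cortical feedback, would be booked as cortical.

Please revise. In mice, muscimol can suppress thalamic axons by around 80%. Results vary between groups, so treat this as a possibility to check in tree shrews. Identify axons individually by residual firing beside nearly silent neurons, plus a widespread second peak lasting over 1 ms in the averaged waveform. Confirm that thalamic tetrodotoxin stops them, then calculate their share from spikes recorded before muscimol.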